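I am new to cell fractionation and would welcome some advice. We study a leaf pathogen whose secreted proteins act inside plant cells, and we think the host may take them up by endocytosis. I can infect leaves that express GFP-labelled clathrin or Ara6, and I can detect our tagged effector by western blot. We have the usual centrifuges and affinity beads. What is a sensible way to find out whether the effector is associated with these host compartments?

Build the experiment around a pull-down from the 30,000 × g pellet. Many vesicle protocols throw this away, yet it is likely to give you most of your signal. In plants, clathrin lingers on larger endosomal compartments, so the dimensions of a coated vesicle are a poor guide.

Take heavily infected leaves at three to four days, homogenize them and clear the debris. Spin at 30,000 × g, save the pellet, and spin what remains at 100,000 × g. Resuspend the pellets and apply them to separate lots of anti-GFP beads, using no detergent up to elution. If you can afford only one capture, use the first pellet.

Ideally do both, as this advice rests on a single host and pathogen pair. Judge them by eluted effector from equal tissue, and by effector relative to eluted bait. The inputs can look alike even when the eluates differ sharply.

Include a similarly tagged protein that stays outside host cells, which should vanish on capture along with ER, Golgi and chloroplast markers. Add protease protection before claiming that anything is inside a vesicle.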